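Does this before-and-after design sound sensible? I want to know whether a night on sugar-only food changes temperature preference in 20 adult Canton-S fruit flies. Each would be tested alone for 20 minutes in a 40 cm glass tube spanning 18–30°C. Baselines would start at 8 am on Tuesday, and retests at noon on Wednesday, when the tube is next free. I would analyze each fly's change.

Canton-S preference warms through the day, so later retests could mimic a diet effect. Retest each fly at its baseline hour, within one two-hour window, alongside normally fed controls. Stagger the diet to match exposure.

Three-minute readings match 10–20 minute averages for single Canton-S on 30 cm runways, but your tube and diet could slow arrival. First read about 12 flies per diet at 3, 10 and 20 minutes, varying release points. If readings drift or wander, wait longer or average several, respectively, and add days. If individual readings and the diet gap hold steady, use three minutes.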